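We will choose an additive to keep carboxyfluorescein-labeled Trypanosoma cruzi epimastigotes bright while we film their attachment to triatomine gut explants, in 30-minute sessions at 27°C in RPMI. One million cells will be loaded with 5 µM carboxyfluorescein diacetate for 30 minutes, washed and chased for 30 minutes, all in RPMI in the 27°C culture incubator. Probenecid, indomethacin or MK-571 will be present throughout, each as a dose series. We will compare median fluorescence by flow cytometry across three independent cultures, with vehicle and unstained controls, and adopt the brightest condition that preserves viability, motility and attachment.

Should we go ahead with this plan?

The screen closely matches its intended use. Loading and chase take place in RPMI at 27°C, as filming will, and the chase lasts as long as a session. Dye export should therefore run at about the rate that matters, and keeping the inhibitors present throughout avoids losing a reversible block after washing.

Treated cells could outshine vehicle controls for reasons other than reduced efflux. An additive might increase loading, alter cell volume or raise cytosolic pH, to which carboxyfluorescein is sensitive. Those possibilities would undermine a claim about transporters, but the aim here is a visible parasite, and extra brightness from any of them is useful if the cell behaves normally. Fluorescence from the compounds themselves is unlikely to decide the ranking, since they absorb mainly in the ultraviolet and should contribute little under 488 nm excitation.

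The more serious risk is that a high dose retains dye by poisoning the cell, or changes how it binds the gut. Indomethacin and MK-571 both have targets beyond anion transporters. However, the dose series and the requirement to preserve viability, motility and attachment already address this, and three independent cultures should reveal a winner that depends on one culture's growth state.

Flow cytometry will not capture photobleaching or gut autofluorescence, so it cannot guarantee the contrast in the final movies. Both should be broadly similar across additives, though, making it unlikely that they would reverse the ranking. It is also possible that no additive will beat vehicle by much over so short a period, which would itself be a usable answer.

Yes, go ahead as planned, and adopt the brightest condition that meets your viability, motility and attachment criteria.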